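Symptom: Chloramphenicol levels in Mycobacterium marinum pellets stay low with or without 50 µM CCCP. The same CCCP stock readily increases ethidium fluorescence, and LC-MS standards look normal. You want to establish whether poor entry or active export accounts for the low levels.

Interpretation: Do not eliminate proton-driven pumps or default to ABC exporters. An ethidium response does not show that CCCP blocked chloramphenicol export. Such misses are sparsely documented and unexplained. Match cell density and timing, then test transporters directly.

1. Silence candidates across families for 18–24 hours, with non-targeting and same-family non-hit controls.
2. Stop transport in half of each culture with paraformaldehyde for one hour (4% for LC-MS, 2% for ethidium). Verify that CCCP raises ethidium only in live cells, while a known wall defect raises it in both.
3. Give 20 µM chloramphenicol for four hours and two cold washes. Using internal-standard-normalized signals, find A = pellet/(initial medium × OD).
4. Compare A(depleted)/A(undepleted) between live and fixed replicates. Elevation confined to live cells suggests efflux. Elevation in both suggests increased permeability, without excluding efflux.
5. Add back guide-resistant active or inactive protein at matched expression. Only active protein should lower accumulation.

Limits: Redundant pumps can conceal an effect, and metabolic uptake or breakdown can confound the fixed comparison.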